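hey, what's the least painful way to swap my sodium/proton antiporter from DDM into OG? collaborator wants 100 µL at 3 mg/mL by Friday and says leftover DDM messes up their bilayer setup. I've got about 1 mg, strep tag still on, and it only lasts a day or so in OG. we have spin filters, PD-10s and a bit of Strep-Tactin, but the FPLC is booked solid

Rebind it to Strep-Tactin, wash into OG and elute small, as close to handover as you can. DDM micelles largely travel with the protein through a PD-10 and build up in many spin filters. A 50 kDa polyethersulfone (PES) filter can pass dilute free DDM, but the protein-bound DDM stays, so washing on resin is the surer way to clear it. You need 0.3 mg, which leaves room for losses.

- Pack about 200 µL of resin in a gravity column, checking that its capacity covers your load. If the sample still contains biotin or desthiobiotin, remove that first on a PD-10 in DDM buffer.
- Bind cold for 30 to 60 minutes at pH 7.5 to 8, and keep the flow-through.
- Wash with 20 to 30 column volumes of buffer containing 40 mM OG (about 1.2%) over 30 to 45 minutes. Its CMC is around 20 to 25 mM, so keep it in every buffer from here on. Include 10% glycerol if the bilayer setup allows.
- Elute in the same buffer with 10 mM desthiobiotin, or 50 mM biotin for XT resin, rechecking the pH. Collect 100 µL fractions, pausing five minutes between them.
- Pool the best fractions by A280, blanked against elution buffer. If needed, concentrate briefly in a prerinsed 50 kDa filter (PES or cellulose, as both generally pass free OG), then spin for 10 minutes at top speed and remeasure the supernatant.

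Given its short life in OG, do this on the morning they'll use it, allow about three hours and deliver it on ice with some matching buffer for a bilayer blank. Try 100 µg on a little resin beforehand to check that it elutes and stays soluble. Ask about the eluent too, since a PD-10 in OG will remove it but dilutes the sample considerably.

If it crashes, add about 0.1 mg/mL of their bilayer lipid to the wash and elution buffers. Failing that, ask whether they can fuse proteoliposomes instead, which you can make straight from DDM with several changes of Bio-Beads.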